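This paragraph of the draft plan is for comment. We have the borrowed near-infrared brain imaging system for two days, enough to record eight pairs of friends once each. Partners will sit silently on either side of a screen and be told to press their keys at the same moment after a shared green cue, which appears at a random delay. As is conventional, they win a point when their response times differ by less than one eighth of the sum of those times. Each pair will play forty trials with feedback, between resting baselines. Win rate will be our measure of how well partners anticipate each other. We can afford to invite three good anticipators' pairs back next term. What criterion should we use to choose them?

Let's see what a pair would score without anticipating each other at all. One eighth of the sum is a quarter of their average response time. If both simply react to green in about 300 ms, the window is 75 ms. With an individual standard deviation of 40 ms, their difference has a spread near 57 ms, so they win about 80 percent of trials independently. Labs report mixed results on whether real pairs can win just by reacting quickly. If they relax to 500 ms with a spread of 50 ms each, the window becomes 125 ms and they win about 92 percent. Similar, steady, slow responders will look gifted.

Could more trials fix that? Forty give a standard error of about six percentage points, so the ranking will be noisy, but extra trials would only measure the same mixture more precisely. A fixed window would remove the reward for slowness while still rewarding similar reflexes. Hearing the other key is a lesser worry, since reacting to a click takes around 150 ms, outside the window at ordinary speeds.

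What can partners actually learn about each other? They are silent, screened and triggered by an unpredictable cue, so their useful information is mostly earlier feedback. We could compare their real win rate with the rate obtained by pairing each response with the partner's responses on nearby trials. That preserves speed, steadiness and slow drift, leaving trial-specific coupling. However, a pair already expected to win 85 percent has only fifteen points of headroom, barely over two standard errors. Shared lapses of attention could produce an excess, while a pair that had settled on a common rhythm would show none. So I would not trust that ranking either.

I am confident that no cutoff on these forty trials will reliably identify three good anticipators. I would describe win rate as task performance and choose the returning pairs in a separate keyboard session, which needs no borrowed imager. Give each pair a few hundred trials, and invite up to three whose wins clearly exceed their own nearby-trial baseline, calling them coordinated. If none does, nobody should be invited back as a good anticipator.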